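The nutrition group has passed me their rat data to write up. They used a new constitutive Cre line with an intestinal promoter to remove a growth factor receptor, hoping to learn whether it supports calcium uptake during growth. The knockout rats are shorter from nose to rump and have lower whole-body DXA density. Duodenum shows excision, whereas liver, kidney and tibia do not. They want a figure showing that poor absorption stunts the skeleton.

First I must get spine into the excision PCR as its own sample. Nose-to-rump length depends largely on the backbone, which also contributes to the scan, and the tibia comes from a different embryonic lineage. In mice, γGT-Cre can delete in spine while sparing long bone. That evidence is narrow and does not predict this rat line, but it shows why a tibia cannot clear a whole skeleton.

I will request vertebrae, spinal cord and tail vertebrae from several rats, with muscle to screen for germline deletion. I also want newborn tails scored and spines radiographed in both genotypes, however normal the animals look. Fused or wedged vertebrae could shorten a rat and shift its projected density in either direction without any help from the gut.

Meanwhile, I will build the figure around tibial length and density, alongside calcium and PTH. A positive spine would send me to a reporter cross to see whether the recombined cells express this receptor. If no spine can be obtained, the legend will say that axial deletion remains unexcluded.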